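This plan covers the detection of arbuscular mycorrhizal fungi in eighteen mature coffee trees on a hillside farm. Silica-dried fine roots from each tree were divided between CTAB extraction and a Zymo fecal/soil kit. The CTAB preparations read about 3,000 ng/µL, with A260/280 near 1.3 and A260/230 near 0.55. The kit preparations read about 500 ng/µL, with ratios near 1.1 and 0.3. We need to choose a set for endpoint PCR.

We will start with the kit extracts and let a trial PCR settle the choice. Ranking by absorbance would favour CTAB, yet those preparations can fail where kit extracts with worse ratios amplify. The kit includes inhibitor removal, and the absorbing material that remains may be harmless after dilution.

The dilution factor will be the reading divided by 20, or about 25-fold for kit extracts. Each 25 µL Taq reaction will contain 2 µL of template and 1 µM each of AMV4.5NF and AMDGR. We will run 35 cycles of 95 °C for 45 seconds, 58 °C for 45 seconds and 72 °C for 60 seconds.

An extract passes if it gives a distinct band near 300 bp and the no-template control is blank. Failures will be retested with more template, less template and an amplifiable spike, separating inhibition from insufficient target.

Support for this preference is limited, so several CTAB extracts will be tested alongside. We will report band presence only and sequence representative products.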